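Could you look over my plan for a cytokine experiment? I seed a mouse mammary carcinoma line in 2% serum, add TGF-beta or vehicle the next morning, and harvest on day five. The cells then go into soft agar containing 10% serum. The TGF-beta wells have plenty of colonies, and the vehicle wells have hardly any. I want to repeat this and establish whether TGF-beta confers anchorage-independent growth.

Add cells that never leave 10% serum. Several days in low serum can nearly abolish colony formation in a capable line, even when the agar contains full serum, so your vehicle wells may understate what these cells normally do. The evidence for this is thin, so pilot untreated cells from both precultures first.

If they differ, run vehicle and TGF-beta at both 2% and 10%, holding each level from seeding to harvest. Collect every arm into 10% serum, count three times, and embed equal viable numbers in triplicate. Score them together after 10 to 20 days. Divide colonies by viable cells plated, then subtract vehicle from treated efficiency at each serum level. Ratios are unreliable with nearly empty controls.

Read the 10% vehicle wells first. Growth there shows that the line already has the ability. If TGF-beta beats only the 2% vehicle, it may be preserving or restoring that ability, whereas an increase at both levels supports a broader gain. If the pilot shows no serum dependence, your original pair is enough.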